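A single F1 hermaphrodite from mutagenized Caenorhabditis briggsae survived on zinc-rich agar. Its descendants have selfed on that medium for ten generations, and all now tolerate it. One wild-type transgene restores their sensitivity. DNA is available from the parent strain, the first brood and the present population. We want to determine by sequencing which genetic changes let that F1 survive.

Suppose survival required two recessive losses of function together, a/+; b/+. If a/a suffices, selection fixes a and stops maintaining b. Let b be unlinked and homozygous lethal.

After n selfings, heterozygotes have weight H = 1/2^n and noncarriers W = (1 − H)/2. Ignoring selection for b, carriers among fertile animals equal H/(H + W) = 2/(2^n + 1). That is two thirds initially but about 0.2% by generation ten.

Therefore, despite single-gene rescue, sequence the first brood against the parent and keep heterozygous calls. Such loss is sparsely documented, so test rebuilt double heterozygotes against singles.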